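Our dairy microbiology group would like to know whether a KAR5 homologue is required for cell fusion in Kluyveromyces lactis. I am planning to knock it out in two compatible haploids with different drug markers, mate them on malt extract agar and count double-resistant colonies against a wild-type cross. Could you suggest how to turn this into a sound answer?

Add microscopy before interpreting a low count. In Cryptococcus deneoformans JEC21 × JEC20, losing KAR5 from both parents removes about two thirds of the colonies, for reasons still unsettled, while joined cells fuse about normally. Your yeast needs its own check. Fluorescently label one haploid and mate mutants and controls together. Once control zygotes appear, examine about 100 joined pairs per cross and compare the fractions with signal in both partners. Call it a cell fusion defect only if that fraction is lower in the knockout.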